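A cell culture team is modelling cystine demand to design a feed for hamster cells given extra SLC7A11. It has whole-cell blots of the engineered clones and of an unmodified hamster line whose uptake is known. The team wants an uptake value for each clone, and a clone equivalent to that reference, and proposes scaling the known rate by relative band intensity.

Start from what each measurement counts. The normalised band B reflects all SLC7A11, whereas uptake per milligram of cell protein, U, reflects only the fraction f working at the surface. Under fixed conditions, approximately U = kfB, where k is a shared transport constant. For engineered cells (e) and the reference (r), it follows that

Ue/Ur = (fe/fr) × (Be/Br).

Scaling by bands assumes fe = fr. But surface delivery requires SLC3A2, for which added SLC7A11 probably competes with other transporters. Expect fe/fr below one even at moderate expression. Equal uptake then requires Be to exceed Br.

Since blots cannot supply f, measure U. Assay labelled cystine uptake in unstressed parental, reference and engineered cells together, including clones with much stronger bands. Use linear-range incubations, subtract background and check specificity with erastin. Enter the measured rates into the model, and choose the equivalent clone by uptake per cell.

Finally, (Ue/Be) ÷ (Ur/Br) estimates each clone's relative efficiency. Calculate it locally, because the shortfall rests on few tagged lines, its mechanism is unproven, and hamster cells may differ.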